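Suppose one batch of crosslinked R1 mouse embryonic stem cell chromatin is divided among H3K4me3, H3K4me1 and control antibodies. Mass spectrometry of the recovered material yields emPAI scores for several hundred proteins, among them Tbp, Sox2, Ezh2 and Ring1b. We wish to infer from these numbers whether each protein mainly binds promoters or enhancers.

Let p(i) be a protein's occupancy on fragment i, and let a(i) and b(i) be that fragment's chances of capture through H3K4me3 and H3K4me1. Since emPAI roughly tracks the amount recovered,

R = emPAI(H3K4me3) / emPAI(H3K4me1) ≈ Σ p(i)a(i) / Σ p(i)b(i).

The sums run over every occupied fragment, and peak annotation appears nowhere in them.

For Tbp at active promoters, a greatly exceeds b, so R exceeds one. For a protein concentrated at enhancers, the reverse holds. This justifies calling from the higher score.

Polycomb, however, spreads around repressed promoters, so most of its terms come from fragments where a and b are small and similar. R approaches one, and a slight H3K4me1 excess gives Ezh2 a false enhancer call. Ring1b may tip the other way. Replication only estimates the same sums again.

It follows that R alone cannot distinguish this case from mixed binding. Calculate it for proteins at least fivefold above control, flag PRC1 and PRC2 subunits as unreliable by identity, and leave other near ties ambiguous. The derivation gives no cutoff, so choose one from the margins of calls that disagree with ChIP-seq.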